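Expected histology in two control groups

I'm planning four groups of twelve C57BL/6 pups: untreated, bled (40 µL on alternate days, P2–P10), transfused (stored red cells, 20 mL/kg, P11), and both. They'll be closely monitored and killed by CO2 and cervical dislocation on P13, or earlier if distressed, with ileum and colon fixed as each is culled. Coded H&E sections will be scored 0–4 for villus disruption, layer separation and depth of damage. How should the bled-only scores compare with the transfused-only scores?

Let's start with what each gut has been through. The bled pups have become progressively anaemic, which can leave the mucosa hypoxic, leakier and richer in macrophages. Our scale scores structural destruction, though, and a gut can be primed in those ways while keeping its villi and layers intact. The transfused pups receive a clinically ordinary volume of stored cells into a circulation serving a healthy gut, so there is little primed tissue for the haem and damaged cells to provoke.

Now we ask what else could separate the groups. Neonatal intestine autolyses quickly, and sloughed villus tips or lifted epithelium could be scored as injury. To bias our comparison, one group would have to wait appreciably longer for fixative, or deteriorate much faster during the same wait. Both are killed the same way and fixed pup by pup, so no queue of carcasses builds up. Could anaemic tissue be more fragile, so that equal delays don't quite cancel? Perhaps slightly, but a few minutes should give occasional tip changes at most, well short of shifting a group by a grade. The untreated pups will show us that handling background.

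We also have repeated blood loss in only one group, and 40 µL is a lot for a P2 pup. Those animals may be smaller, with somewhat shorter villi, but short, intact villi don't count as disruption. Any pup culled early needs its age noted, although it would take several such pups with real lesions to move the group's median.

So we should expect bled-only and transfused-only scores to be similarly low, mostly 0 with an occasional 1, and close to the untreated scores. Neither should be consistently worse than the other. If substantial injury appears, we should find it in the pups that were both bled and transfused.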